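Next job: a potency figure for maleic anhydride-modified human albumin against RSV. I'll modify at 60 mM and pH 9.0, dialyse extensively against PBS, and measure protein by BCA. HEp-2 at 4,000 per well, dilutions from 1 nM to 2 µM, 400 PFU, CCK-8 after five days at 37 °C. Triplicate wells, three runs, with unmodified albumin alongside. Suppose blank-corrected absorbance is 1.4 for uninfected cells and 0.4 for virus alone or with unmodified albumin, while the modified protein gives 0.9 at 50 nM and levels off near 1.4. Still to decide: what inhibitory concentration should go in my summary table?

Tracing the protein first, extensive dialysis removes hydrolysed anhydride and restores neutral pH, and measuring afterwards accounts for losses. Maleylation could shift the BCA response, but BCA depends mainly on peptide bonds, cysteine, tyrosine and tryptophan, so blocking lysines should cause only a modest error, well short of a twofold change.

In the wells, the protein could harm cells as well as protect them, and CCK-8 reports only the net metabolic activity. Toxicity large enough to move your midpoint should depress the high-dose readings. Instead, they level off at the uninfected value, so appreciable toxicity at 50 nM is very unlikely. Conversely, a boost to growth or dye reduction would have to add a full absorbance unit and happen to stop at the healthy value, while unmodified albumin does nothing. Protection from the virus explains this much better.

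That leaves (0.9 − 0.4)/(1.4 − 0.4), or 50% protection at 50 nM. Enter an IC50 of about 50 nM, roughly 3.3 µg/mL as albumin, using the fitted value and spread from your three runs. Label it as inhibition of RSV cytopathic effect in HEp-2 cells (400 PFU, CCK-8, day five), and list unmodified albumin as inactive, with an IC50 above 2 µM.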